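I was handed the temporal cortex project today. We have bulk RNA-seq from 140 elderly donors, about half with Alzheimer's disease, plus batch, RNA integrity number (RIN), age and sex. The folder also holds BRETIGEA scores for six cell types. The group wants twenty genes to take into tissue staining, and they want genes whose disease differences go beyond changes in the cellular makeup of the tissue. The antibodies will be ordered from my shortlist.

These data come from ground tissue, so nobody counted cells. Each score summarizes published markers, and the software produces one even when those markers disagree. BRETIGEA's oligodendrocyte progenitor (OPC) markers barely correlate in aged cortex, so using all six scores could make my shortlist depend on an arbitrary covariate. I expect to keep five.

To confirm that, I'll take each type's top 100 markers and find their median pairwise Pearson correlation across donors. Roughly 0.4 or more is usable, while 0.1 is suspect. Then I'll rescore 100 times with 50 random markers from the top 500, or 25 from 250 for OPCs, and correlate the runs. A type that fails both checks goes.

I'll fit uncorrected expression on diagnosis, batch, RIN, age, sex and the survivors, probably neurons, astrocytes, microglia, oligodendrocytes and endothelial cells, then rank genes by the diagnosis term. How much an OPC score would shift that ranking is unknown, but I can refit and look. The shortlist won't tell us which cells changed, so we'll need co-stains.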